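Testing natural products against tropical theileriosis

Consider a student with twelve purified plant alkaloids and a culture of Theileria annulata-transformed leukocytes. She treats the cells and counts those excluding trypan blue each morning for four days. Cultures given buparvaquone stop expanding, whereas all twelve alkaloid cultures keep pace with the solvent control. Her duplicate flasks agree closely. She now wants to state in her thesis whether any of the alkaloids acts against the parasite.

Her counts establish only that the leukocytes grew. Several days of normal proliferation are compatible with a parasite loss rivalling that caused by buparvaquone, so she must examine the schizonts under all twelve treatments.

A suitable first exposure is 10 µM for 48 hours, with solvent and 50 ng/mL buparvaquone for comparison. After staining with DAPI and the parasite nuclear marker H3K18me1, she counts leukocytes and the parasite nuclei within each, scoring at least 50 cells per condition in three experiments. The proportion infected is inadequate, since a diminished schizont still scores as an infection.

The fractional reduction is 1 − (treated nuclei per cell / solvent nuclei per cell). A reduction more than three standard deviations from the solvent controls identifies a hit, even with unchanged host numbers. Had host numbers also fallen, uninfected cells would be needed to assess toxicity.

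Hits are confirmed at lower doses and in another infected line, with a surface stain to verify shrinkage. Such host-sparing activity has been little studied, and it demonstrates neither cure nor benefit to an animal.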